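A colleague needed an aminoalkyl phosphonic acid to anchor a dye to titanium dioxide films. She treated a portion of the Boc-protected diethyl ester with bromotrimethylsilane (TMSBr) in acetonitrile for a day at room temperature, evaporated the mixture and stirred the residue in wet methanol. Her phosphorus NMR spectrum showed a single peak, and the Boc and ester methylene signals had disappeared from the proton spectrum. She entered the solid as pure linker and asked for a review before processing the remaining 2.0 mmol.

Calling this solid pure could mean counting N-ethylated linker as the desired amine. Ester cleavage produces two equivalents of ethyl bromide, which shares the flask with the amine as Boc comes off. Alkylation can occur at room temperature, and leaving out base is unreliable protection because these dry conditions need not generate enough acid to protonate the nitrogen. Neither of her observations excludes it. Evaporation cannot reverse it, and extraction is unlikely to remove the impurity.

I recommend running the reaction with both 3-mercaptopropyl silica and triethylamine present. The base presumably helps the thiol trap ethyl bromide on the solid, whereas base alone could make matters worse. Support comes only from piperidine compounds, and these amounts are starting points, so she should try 0.20 mmol first.

1. Weigh dry silica supplying three to four equivalents of thiol. Grams equal substrate mmol times equivalents, divided by loading in mmol/g, so four equivalents at 1.0 mmol/g require 0.80 g.
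2. Combine it under nitrogen with the substrate, three to four equivalents of triethylamine and enough dry acetonitrile to stir freely.
3. Add about eight equivalents of TMSBr dropwise at 0 °C, then warm to room temperature.
4. Follow quenched aliquots by LC-MS until both esters and Boc are gone, allowing up to about two days. Add more TMSBr if cleavage stalls.
5. Filter, rinse with acetonitrile and evaporate. Stir the residue in aqueous methanol for an hour, and wash the silica with aqueous methanol to recover retained product.
6. Remove triethylammonium salts by ion exchange or reversed-phase chromatography. Make the hydrochloride if water solubility is poor.

She should examine both batches for material 28 mass units above the target. Methylene signals near 3.2 ppm suggest N-ethylation, while those near 3.9 ppm indicate monoester. Desalting must come first because triethylammonium mimics N-ethyl signals. Persistent alkylation calls for more thiol and a shorter reaction.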